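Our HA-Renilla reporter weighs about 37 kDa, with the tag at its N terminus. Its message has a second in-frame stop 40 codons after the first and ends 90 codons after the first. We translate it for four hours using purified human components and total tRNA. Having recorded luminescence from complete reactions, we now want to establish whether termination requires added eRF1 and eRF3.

Start from the possible fates of a ribosome that reaches the first stop without release factors.

If it stays there, its chain remains attached to tRNA, and RNase A returns the band to about 37 kDa. If it misreads the stop, as seems to happen over hours, reaching the second adds 40 × 0.11 = 4.4 kDa. Reaching the message end adds about 90 × 0.11 = 9.9 kDa. RNase cannot remove these additions.

Because either extended enzyme may be active, luminescence can stay close to normal despite failed termination. Size after digestion is therefore the measurement that separates the fates.

Run reactions with and without both factors, plus an elongation factor omission to define absent synthesis. Measure light, then blot untreated and RNase-treated portions for HA on a neutral-pH gel resolving 35 to 50 kDa. Resistant bands near 41 or 47 kDa, specific to release factor omission, support dependence even if some 37 kDa protein remains.

Laboratories have not all found the same behavior, so test these predictions against both readouts.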